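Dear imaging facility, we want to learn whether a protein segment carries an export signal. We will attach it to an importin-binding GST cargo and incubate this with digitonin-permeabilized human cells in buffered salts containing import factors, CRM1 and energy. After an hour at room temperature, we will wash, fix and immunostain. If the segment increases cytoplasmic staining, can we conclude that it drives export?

Dear colleagues,

You would be reading signal on a washed solid as evidence of how it arrived. Solids rich in surface can pick up protein directly from solution by accumulating weak bonds, and they favour some proteins over others. Gauze used for salmon mucus loses IgM antibody while largely sparing another immune protein, probably through such binding.

Your segment might simply make cargo adhere to cytoplasmic remnants. You would then assign an export signal on the strength of protein that never entered a nucleus.

Include 0.01% Triton X-100, which reduces this adhesion slightly more than 1% BSA while leaving nuclei able to load and exclude antibodies. Experience is limited, so verify that PARP antibody stays out when staining omits permeabilization, using 0.25% Triton as a positive control. Load nuclei first, wash, and add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1 and energy, keeping 0.01% Triton in both mixes. Infer export only if nuclear cargo, normalised to DNA stain, falls with export factors and holds without them.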